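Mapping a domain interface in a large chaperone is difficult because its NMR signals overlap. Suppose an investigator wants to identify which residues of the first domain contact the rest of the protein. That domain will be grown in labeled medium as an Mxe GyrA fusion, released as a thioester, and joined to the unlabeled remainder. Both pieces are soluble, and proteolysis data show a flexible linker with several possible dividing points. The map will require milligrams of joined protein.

End the labeled piece at a glycine, either native or substituted where tolerated, and prepare a second junction in reserve. Cleavage tables discourage this choice, but their preferred residues, Lys, Arg and Gln, can allow almost half the fusion to hydrolyze during expression at 25–37 °C. That material consumes isotope and can never be joined. With Gly, expect losses below roughly a tenth and useful recovery after at least 12 hours at room temperature in 200 mM MESNA and strong HEPES buffer, pH 7.4.

This default rests on limited experience, and laboratories differ in their results. It should not be extended to structured junctions or other inteins. Verify it by expressing unlabeled fusion for six hours at 25 °C and running a thiol-free gel. The fraction lost is I/(I + F), where I and F are the free intein and fusion intensities, each divided by molecular mass.

Confirm the thioester by its 124 Da mass increase, and test ligation near 1 mM if solubility allows. Begin interface mapping only after showing that the product retains chaperone activity.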